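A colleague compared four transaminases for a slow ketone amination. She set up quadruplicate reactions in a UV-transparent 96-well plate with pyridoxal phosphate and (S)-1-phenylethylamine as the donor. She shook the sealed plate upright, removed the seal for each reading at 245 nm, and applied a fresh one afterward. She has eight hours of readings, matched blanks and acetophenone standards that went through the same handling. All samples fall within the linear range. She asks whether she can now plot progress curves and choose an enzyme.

Yes, she can analyze the readings as they stand.

Plate handling would need to change if the donor were 2-(4-nitrophenyl)ethan-1-amine. That compound gives a red precipitate whose opaque suspension is only semi-quantitative. One then shakes the plate upside down to collect a transparent layer on clear adhesive film, and reads it upright through the same film each time.

Her donor is 1-phenylethylamine, which gives acetophenone. At assay concentrations this stays dissolved, so there is no solid to collect and no accumulated layer to discard with the seal. Upright shaking was appropriate. So was removing the seal for reading, since many films absorb at 245 nm. Acetophenone is somewhat volatile, but her identically handled standards let her check for losses.

She should subtract the matched blanks, fit a line to the standards, and calculate product as (corrected absorbance − intercept) / slope. She can then plot the replicate means and their spread against time. Her choice should rest on the whole curve, because the enzyme that starts fastest may also stop earliest.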